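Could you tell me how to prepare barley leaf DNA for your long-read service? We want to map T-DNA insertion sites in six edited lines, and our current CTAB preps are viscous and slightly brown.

I would re-extract from young leaves using a nuclei isolation followed by gentle lysis, or a plant high molecular weight kit. Browning usually means oxidised phenolics, while viscosity may be polysaccharide or simply long DNA.

- Keep plants in the dark for 24 to 48 hours, then snap-freeze 1 to 2 g of young leaf per line and grind it in liquid nitrogen.
- If staying with CTAB, include 1.4 M NaCl, 2% PVP-40 and 1% fresh beta-mercaptoethanol. Treat with RNase A, extract twice with chloroform and spool the DNA.
- Use wide-bore tips, avoid vortexing and dissolve overnight in 10 mM Tris, pH 8.
- Aim for 5 µg per line at 50 ng/µl or more by Qubit, mostly above 30 kb. Look for A260/280 of 1.8 to 2.0, A260/230 of 2.0 to 2.2, and reasonable agreement between NanoDrop and Qubit.

Try one line first. If the plants are gone, a gravity-flow anion-exchange column may rescue your existing preps.

Send us your QC readings before shipping on cold packs, so we can confirm the amounts needed. Include the cultivar and full vector sequence, since backbone sometimes integrates. Barley's genome is about 5 Gb, so ask about Cas9 enrichment if you only need junctions. Whole-genome sequencing at 10 to 15-fold coverage is better for finding partial or rearranged copies.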